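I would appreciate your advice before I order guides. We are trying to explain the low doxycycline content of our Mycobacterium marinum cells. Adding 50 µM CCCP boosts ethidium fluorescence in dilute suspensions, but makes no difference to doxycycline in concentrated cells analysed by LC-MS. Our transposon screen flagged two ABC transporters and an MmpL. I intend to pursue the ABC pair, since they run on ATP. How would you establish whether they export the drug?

Order guides for the MmpL as well. A CCCP dose that works on ethidium can leave a drug unchanged even when a proton-driven family is involved, so your result does not favour ATP. How often this happens is unknown. Repeat at matched density and timing, but keep all three candidates regardless.

Induce CRISPR interference for 18–24 hours, including a non-targeting guide and same-family non-hits. Fix half of each culture in 4% paraformaldehyde for an hour. Give both halves 20 µM doxycycline for four hours, then wash twice in the cold.

Using signals normalized to an internal standard, calculate accumulation as pellet signal / (initial medium signal × optical density). Take the depleted-to-undepleted ratio separately for each half. An increase confined to live cells suggests efflux, whereas an increase in both suggests a leakier envelope.

Validate fixation with ethidium, using 2% fixative: the CCCP response should disappear while a known wall defect still shows. Be cautious, because energy-dependent doxycycline uptake would undermine the comparison.

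Finally, add back guide-resistant active or inactive transporter, similarly expressed with its operon partner. Only the active form should lower accumulation.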